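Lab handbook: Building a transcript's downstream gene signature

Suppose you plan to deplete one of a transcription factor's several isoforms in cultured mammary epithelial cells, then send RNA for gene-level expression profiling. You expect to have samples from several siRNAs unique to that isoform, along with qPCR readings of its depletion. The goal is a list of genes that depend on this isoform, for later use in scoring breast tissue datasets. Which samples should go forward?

1. Assay every expressed isoform and a shared region before choosing samples. In these cells, an isoform-specific siRNA can increase or decrease sibling transcripts, typically less than its target. Whether your gene behaves this way needs checking, because a signature could otherwise carry the wrong transcript's name.

2. Check each siRNA individually, using at least two, at the profiling dose and time. Different siRNAs can move siblings in opposite directions.

3. Include mock and non-targeting controls in three independent transfections, each assayed in triplicate, so that you can judge shifts against control variation.

4. Follow up any shifts. Matching shifts across siRNAs may reflect target loss, so try rescue or depletion without RNAi. Differing shifts suggest off-target effects, for which a lower dose is one first thing to try.

5. Name the signature for what changed. Treat equal depletion of all isoforms as whole-gene knockdown, and sibling rises or smaller falls as an altered ratio. For the single-isoform signature, send forward samples whose target fell while its siblings stayed within control variation.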